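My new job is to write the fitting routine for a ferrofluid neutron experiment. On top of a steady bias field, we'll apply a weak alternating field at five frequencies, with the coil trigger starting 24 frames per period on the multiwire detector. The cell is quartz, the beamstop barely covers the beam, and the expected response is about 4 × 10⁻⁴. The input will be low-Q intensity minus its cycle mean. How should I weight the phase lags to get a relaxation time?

Before choosing weights, I need to know whose lag I'm fitting. One trigger drives both the experiment and the recording. Anything in the recording that repeats with it will survive the loss of the mean, and two oscillations at one frequency add up to a single clean oscillation with a different phase. Good residuals would tell me nothing.

In polarization-cycled neutron scattering, a wire detector can contribute its own oscillation of roughly 7 × 10⁻⁴ per pixel, probably from the readout. Its phase moves from row to row, so broad scattering should mostly cancel it. Spill around a tight beamstop doesn't, and its modulation runs along the wires into exactly the region I'm fitting. I don't know that our detector does this. If it does, the lags could shift either way, and no weighting would rescue the relaxation time.

So I'll ask for less spill, and for carrier liquid alone at each of the five frequencies, with identical coil drive, trigger, frames, geometry and beamstop, and comparable statistics. Regular phase steps between rows in the bright pixels would point to the detector. No frame gets normalized by the spill, since an apparent transmission change there may be the same artefact. On a common scale, I'll remove each run's mean, extract cosine and sine coefficients, and subtract both of the blank's from the sample's at every Q. Only then will I calculate the lags, weighting them by errors propagated from both runs.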